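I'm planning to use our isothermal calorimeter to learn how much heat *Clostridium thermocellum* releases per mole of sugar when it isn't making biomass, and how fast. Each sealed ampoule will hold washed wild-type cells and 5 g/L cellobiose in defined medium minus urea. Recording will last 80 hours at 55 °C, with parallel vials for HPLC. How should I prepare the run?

Without nitrogen, fermentation will die away after about a day, leaving roughly half the sugar, so you would mostly record stalled cells. Sulfur-limited cells ferment after growth ends, although their advantage hasn't been confirmed in a matched comparison.

Put the urea back, exclude sodium sulfate, and use tenfold less cysteine, 0.01 g/L. Start timing when OD levels off in the parallel vials, after about one doubling. Divide heat by fermented cellobiose, meaning moles consumed minus half the moles of glucose released. Rates will still drop, especially at 55 °C, so integrate and report each interval separately.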